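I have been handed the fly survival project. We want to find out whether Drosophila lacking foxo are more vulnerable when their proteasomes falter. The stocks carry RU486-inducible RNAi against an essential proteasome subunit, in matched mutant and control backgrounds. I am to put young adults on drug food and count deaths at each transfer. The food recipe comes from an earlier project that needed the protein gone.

Survival curves can converge when an essential function falls too low for any defense to compensate. That makes me wary of the inherited recipe. If it overwhelms normal flies too, I could see no genotype effect even though foxo matters under milder stress.

My first job is therefore to find a partial knockdown. I will give control-background adults the full RU486 concentration, a quarter of it and a tenth of it, keeping age and crowding fixed. I want their lives clearly but modestly shortened, perhaps by a sixth. That target is borrowed from limited work in worms, so I will carry two doses forward to check it.

Each genotype gets vehicle controls, plus drug-fed flies without the hairpin to reveal effects of RU486 itself. I will compare the RNAi curves by log-rank test and work out each genotype's loss as 1 − (mean treated lifespan / mean control lifespan). I also need qRT-PCR, since flies that eat differently may silence differently.

If everyone dies quickly, I will lower the drug. If nobody responds, I will raise it.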